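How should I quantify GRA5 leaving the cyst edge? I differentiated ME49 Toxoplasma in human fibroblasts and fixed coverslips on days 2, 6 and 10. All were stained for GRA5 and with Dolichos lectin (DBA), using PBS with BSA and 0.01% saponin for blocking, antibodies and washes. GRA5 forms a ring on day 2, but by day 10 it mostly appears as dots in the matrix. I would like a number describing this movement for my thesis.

The usual choice is an edge-to-interior ratio across identically stained samples, but that ignores how detergent sensitivity changes as cysts mature. Continuous saponin can erase the GRA5 ring from around half of mature cysts while sparing most young ones, which looks just like movement.

Repeat the staining before measuring. Fix for 10 minutes in 4% paraformaldehyde, quench with 0.1 M glycine, and give one 10-minute pulse of 0.01% saponin. Wash it away and keep every later solution free of detergent.

Expect no DBA outline on pulsed day-2 cysts. Locate cysts by transmitted light and verify them with a bradyzoite marker. At each age, also run one coverslip with continuous 0.01% saponin to show young walls, and another with continuous 0.2% Triton X-100 as an extraction control.

Your number is the count of cysts with a ring divided by the count imaged, for each age and treatment. If pulsed day-10 cysts keep their rings, suspect extraction in your original series. Evidence across strains is lacking, so let these coverslips settle it for yours.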